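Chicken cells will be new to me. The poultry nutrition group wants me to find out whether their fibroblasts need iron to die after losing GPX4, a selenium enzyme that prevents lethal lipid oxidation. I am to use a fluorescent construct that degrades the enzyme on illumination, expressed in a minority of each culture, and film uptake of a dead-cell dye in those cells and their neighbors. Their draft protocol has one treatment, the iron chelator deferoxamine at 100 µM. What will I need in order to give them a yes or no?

I need a negative result that I could interpret. In HeLa cells with light-driven GPX4 degradation, this deferoxamine dose holds back spread but fails to save the triggered cells, whereas 100 µM 2,2′-bipyridyl, a membrane-permeable chelator, saves both. Labs disagree in their results, and I can't assume that chicken fibroblasts follow suit. If they do, the draft would have me answer no when the answer is yes. So both chelators go on my first plate.

I'll make 100 mM bipyridyl in DMSO, at 15.6 mg/mL, and dilute it a thousandfold. My conditions will be solvent alone, 100 µM deferoxamine and 100 µM bipyridyl, each illuminated and dark, all with 0.1% DMSO. For timing, I'll start by trying 30–60 minutes ahead of the light, with no washout. If a chelator kills in the dark wells, I'll cut its dose or exposure.

I must save a map of expressing cells first, since their tag will vanish with the enzyme. Then I'll draw separate curves of percent death over time for them and their neighbors, and compare the areas underneath. With expressing cells in the minority, surviving neighbors could easily hide their deaths in a total.

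If neither chelator helps, I'll look for light damage or a different death pathway, using an illuminated construct without the degradation tag and the lipid antioxidant ferrostatin-1 at 3–5 µM. I'll try that drug before illumination, because in the HeLa system later addition rescues only neighbors.

If deferoxamine protects the expressing cells, the group can keep its protocol. If bipyridyl alone does, I'll check that GPX4 is still lost during treatment. I'll also want ferrostatin-1 rescue, given that bipyridyl binds metals besides iron. With those two confirmations, I'll tell them yes and put bipyridyl in the protocol.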